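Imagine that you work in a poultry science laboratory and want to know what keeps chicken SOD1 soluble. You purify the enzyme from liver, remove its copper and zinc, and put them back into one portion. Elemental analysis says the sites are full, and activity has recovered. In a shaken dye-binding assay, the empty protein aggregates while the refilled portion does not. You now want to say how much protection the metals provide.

Ask yourselves which measurement examined the cysteines. Neither did, yet copper can oxidize them irreversibly and leave a fully loaded, working enzyme. So tag free thiols with maleimide-PEG under denaturing conditions, and compare band shifts for the empty, refilled and original liver protein. Then find conditions that aggregate the original, and see whether the refilled portion follows. Finally, remove its metals again. Intact thiols and returning aggregation let you credit binding. Failing that, compare the original, with its metals measured, against the empty protein. Oxidation remains a suspect, because the evidence is correlational.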